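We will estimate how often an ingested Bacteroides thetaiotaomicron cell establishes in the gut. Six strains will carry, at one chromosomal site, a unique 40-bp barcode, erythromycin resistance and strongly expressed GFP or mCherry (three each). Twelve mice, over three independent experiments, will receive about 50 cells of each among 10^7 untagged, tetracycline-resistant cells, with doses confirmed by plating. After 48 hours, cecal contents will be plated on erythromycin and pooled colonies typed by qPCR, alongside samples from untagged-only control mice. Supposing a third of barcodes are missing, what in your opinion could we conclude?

The design infers establishment from how often a small inoculum leaves no descendants. If each cell independently establishes with probability p, the number of founders per barcode is approximately Poisson with mean 50p, and the chance of losing that barcode is exp(−50p). Setting this to one third gives about 1.1 founders per barcode, so p is about 0.022.

One might wonder whether strong fluorescent protein expression handicaps the tagged cells enough to make established clones disappear. A single chromosomal copy would plausibly cost a few percent in growth per generation at most. Over roughly 15 to 25 generations, that would reduce a clone's abundance by something like twofold. Yet one founder among about 200,000 should leave tens of thousands of descendants in a cecal population of order 10^10, and erythromycin plating removes the untagged majority. A twofold reduction would leave it easily detectable. Because the estimate rests on presence or absence, this burden should not materially change it.

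Detection within the tagged pool is also comfortable. Each mouse should carry only six or seven tagged founders, so each surviving barcode will form a sizeable share of a few hundred pooled colonies. The untagged-only mice establish the qPCR background, and plating the doses anchors the denominator.

Twelve mice provide 72 barcode observations, of which about 24 would be losses. If mice and experiments behave similarly, the rough 95% interval on the missing fraction is 23% to 45%.

You could conclude that, in these mice and at this dose, about 2.2% of ingested viable cells, or 1 in 45, found a lineage present in the cecum at 48 hours, with a rough interval of 1.6% to 3%. That corresponds to approximately 200,000 founders from the inoculum of 10^7.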